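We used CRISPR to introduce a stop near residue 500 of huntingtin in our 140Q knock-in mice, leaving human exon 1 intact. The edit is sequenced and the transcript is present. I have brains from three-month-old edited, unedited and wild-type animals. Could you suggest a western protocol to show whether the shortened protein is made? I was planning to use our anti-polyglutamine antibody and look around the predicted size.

Make mEM48 your primary antibody. An anti-polyglutamine antibody such as 1C2 can give a false negative for short huntingtin at knock-in levels, whereas mEM48 shows both soluble and aggregated protein.

1. Sonicate the tissue in RIPA with protease inhibitors, and run whole lysate on a 4-12% Tris-glycine gel.
2. Include all three genotypes and an exon 1 transgenic lysate with a similar repeat, which will be much stronger.
3. Transfer everything, including the stacking region, to nitrocellulose. PVDF risks losing the fragment.
4. Begin with mEM48 at 1:50.
5. Search near 50 kDa, even though your allele encodes something considerably longer. The predicted product may never appear. On Tris-acetate, the small band can run near 100 kDa, so follow the control.

Edited mice should keep the small band and lose full-length mutant protein. Require its absence from wild type, because mouse IgG heavy chain also runs at 50 kDa. Only your sequencing establishes the truncation site. Other laboratories have had mixed results, so validate and titrate your antibody on the positive and wild-type lysates first.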